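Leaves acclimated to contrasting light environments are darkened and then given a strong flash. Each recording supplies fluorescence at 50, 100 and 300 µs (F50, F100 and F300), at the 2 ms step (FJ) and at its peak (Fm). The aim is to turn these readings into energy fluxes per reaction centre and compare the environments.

Let B be the fraction of closed centres. If excitation migrates between units, relative variable fluorescence is modelled as V = B/[1 + C(1 − B)]. Initially, therefore, V ≈ B/(1 + C).

Conventional slope-based fluxes assume C = 0, so recovering them requires multiplication by 1 + C. Because acclimation can shift C, omitting this factor can misorder treatments.

Estimate it per recording from the gap between measured and exponential rises:

- The measured rise is W = (F100 − F50)/(FJ − F50).
- An exponential predicts WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
- Taking VJ = (FJ − F50)/(Fm − F50) gives C = (WE − W)/[VJ W (1 − WE)].

Apply each recording's factor, then test these model estimates alongside the conventional fluxes.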